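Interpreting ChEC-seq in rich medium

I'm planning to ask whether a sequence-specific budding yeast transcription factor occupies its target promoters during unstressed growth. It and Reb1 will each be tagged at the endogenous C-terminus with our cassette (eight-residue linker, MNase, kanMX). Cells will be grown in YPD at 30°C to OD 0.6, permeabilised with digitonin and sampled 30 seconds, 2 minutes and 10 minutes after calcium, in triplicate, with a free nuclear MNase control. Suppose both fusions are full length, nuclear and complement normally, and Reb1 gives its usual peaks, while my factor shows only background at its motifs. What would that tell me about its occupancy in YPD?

A ChEC peak requires both that the protein is bound and that its nuclease can touch cleavable DNA, so it helps to see which of those your controls address. Reb1 shows that permeabilisation, calcium activation and library preparation worked. Your fusion is intact, nuclear and complements, which makes a broken protein unlikely, although complementation says nothing about cutting. Timing is also an unlikely culprit, because 30 seconds to 10 minutes covers fast and slow cleavage, with free MNase showing what accessibility alone produces.

The factor could leave DNA during washing and permeabilisation, since the cells are unfixed and out of their medium. That would matter most for a protein that responds rapidly to nutrients. Nothing you describe points specifically that way, so I would rank it lower.

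The issue I cannot dismiss is reach. Eight residues span about three nanometres at full stretch, and usually less. That evidently suffices for Reb1, whose DNA-binding region lies towards its C-terminal end. Your factor's C-terminus might sit far from its DNA-binding domain, point away from the helix or be surrounded by partner proteins. It could then occupy every target and regulate transcription normally while holding MNase where it cuts no better than background. Longer digestion and more replicates would not reliably overcome that, and sharing a cassette with Reb1 does not give the two proteins the same geometry. A long disordered tail would lessen the concern, but you have not said that it has one.

I would read the result as no detectable cleavage by this fusion, with occupancy in YPD unresolved. I am confident about that limit, although poor reach is only a possibility and the factor may really be unbound. Before claiming absence, run ChIP-qPCR at a few target promoters and an unbound region, using an epitope-tagged version crosslinked directly in the YPD culture. That measurement depends on neither nuclease position nor binding that survives the washes.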